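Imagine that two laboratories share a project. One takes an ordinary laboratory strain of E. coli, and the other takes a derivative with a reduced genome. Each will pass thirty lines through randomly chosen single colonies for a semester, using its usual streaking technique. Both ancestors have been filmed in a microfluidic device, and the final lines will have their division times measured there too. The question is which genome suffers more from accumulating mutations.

Now watch their hands. In one lab, people poke the middle of the colony. In the other, they graze the edge. Does that matter? We think the hungry middle favors survivors and the edge favors sprinters. Repeat those habits all semester, and you should expect slower, tougher lines from the first lab, even if the genomes are equally robust. The microscope will faithfully measure a difference that the toothpicks made.

You might tell everyone to use the middle. But then both labs are selecting, and both may exaggerate the decline.

Have them take everything. They mark a spot before plating, find the nearest isolated colony at an agreed age, and lift the whole thing, rim and all. They vortex it in one milliliter of sterile phosphate-buffered saline until it has no clumps, and promptly plate for single colonies. They also count viable cells per colony occasionally, because log base two of that count gives generations per transfer, and the strains must be compared per generation.

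We don't know how large the position effect is in these strains. To find out, run center, edge, and mixed lines side by side.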